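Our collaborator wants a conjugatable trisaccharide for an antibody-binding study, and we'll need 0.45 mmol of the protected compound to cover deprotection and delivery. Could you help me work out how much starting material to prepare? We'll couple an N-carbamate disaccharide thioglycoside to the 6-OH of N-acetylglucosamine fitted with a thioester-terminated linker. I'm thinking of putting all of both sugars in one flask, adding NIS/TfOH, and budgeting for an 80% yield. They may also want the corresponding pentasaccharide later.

Your budget depends on changing that coupling. Adding NIS/TfOH to this donor and acceptor together is likely to consume your stock for little product, and putting p-TolSCl/AgOTf into the same mixture won't rescue it. Activate the donor alone with p-TolSCl/AgOTf, add the acceptor afterward, and budget for about 70%.

A workable batch uses 0.2 mmol of donor and 0.18 mmol of acceptor, so it should supply roughly 0.125 mmol of trisaccharide. Four batches come to about 0.5 mmol. They require 0.8 mmol of donor, 0.72 mmol of acceptor, 2.4 mmol of AgOTf and 0.8 mmol of p-TolSCl in total. Run each as follows.

1. Put 0.2 mmol of donor, 100 mg of freshly activated 4 Å sieves and 2 mL of dry dichloromethane in the flask. Give them 30 minutes of stirring at room temperature before cooling to −78 °C.
2. Introduce 0.6 mmol of AgOTf dissolved in 0.5 mL of 1:1 ether/dichloromethane, avoiding the sides of the flask, and allow five minutes.
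3. Measure in 0.2 mmol of p-TolSCl with a microsyringe. You should see the yellow disappear within seconds.
4. Confirm by TLC that all the donor has reacted. Ten minutes is generally enough, but let the plate decide, because the acceptor must stay out until this point.
5. Let 0.18 mmol of acceptor in 0.5 mL of dichloromethane run slowly down the inside wall.
6. Take an hour to reach −20 °C. After the acceptor disappears, stop the reaction with 100 µL of diisopropylethylamine, pass it through Celite, and purify.

The same donor-first approach works for extending the chain to pentasaccharides on this linker, so you can keep it for the later request. For the present order, prepare enough of both sugars for five batches, run four, and hold the fifth portion in reserve for handling losses.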